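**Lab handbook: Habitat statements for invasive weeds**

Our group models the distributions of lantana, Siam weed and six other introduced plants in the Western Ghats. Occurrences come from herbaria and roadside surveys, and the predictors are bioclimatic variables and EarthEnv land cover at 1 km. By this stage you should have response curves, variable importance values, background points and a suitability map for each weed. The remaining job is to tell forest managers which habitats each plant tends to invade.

1. List the important class responses for all weeds in one table. These scores mix cover with agreement among maps, so widespread declines without any increase may be tracking disagreement.

2. Build a certainty raster, C = max(p1, ..., pK), from every class score except open water. Include classes you dropped, or their well-mapped pixels will look uncertain.

3. View C alongside suitability, and compare presences with background points, because no fixed threshold exists. This check matters most. Inspect cloudy ridges closely, since mapping is often poorer there.

4. Where suitable sites have low C, report uncertain land cover and withhold statements about avoidance or edges. Mosaics, poorly fitting classes and errors look identical. High C with a positive response to a plausible class is more reassuring.

5. Resolve doubtful sites through visits or independent, finer images, because the bias is of unknown size and diversity indices from these layers inherit it.

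6. Rerun with climate only, then with canopy structure or productivity replacing land cover, though neither is a proven remedy. Compare predicted area, overlap and AUC, because similar AUCs can conceal different maps.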